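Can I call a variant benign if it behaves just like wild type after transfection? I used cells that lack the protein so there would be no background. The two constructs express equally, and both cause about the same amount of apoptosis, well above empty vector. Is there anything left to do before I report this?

You cannot call it benign yet. Your cells may express a redundant paralog, which can make extra wild type toxic and conceal a real difference. Check for one. If it is abundant, treat cells with control or paralog siRNA, then give each group vector, wild type or variant. Confirm depletion, matched expression and healthy vector cells, and normalize to vector within each siRNA. Death that persists only with the variant after knockdown supports a toxic gain of function. Such masking has little evidence behind it so far, so let this comparison decide.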